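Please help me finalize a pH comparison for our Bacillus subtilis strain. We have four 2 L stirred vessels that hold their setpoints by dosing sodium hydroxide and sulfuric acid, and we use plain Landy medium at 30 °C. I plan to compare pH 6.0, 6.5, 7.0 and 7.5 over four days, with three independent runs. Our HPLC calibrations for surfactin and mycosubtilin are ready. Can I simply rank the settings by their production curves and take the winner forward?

Yes, you can compare them directly. Such rankings can go wrong in shake flasks when the acidic cultures receive 100 mM MES, which can inhibit lipopeptide production independently of pH. Your vessels hold pH by titration and your medium contains no MES, so that cause is absent. You need neither added MOPS nor a buffer comparison.

1. Calibrate the probes and fill all four vessels from the same medium batch. Bring them to temperature and setpoint, then inoculate them to equal density from one seed culture.

2. Keep aeration, dissolved oxygen settings and foam handling consistent. Lipopeptides concentrate in foam, so collect and assay any that leaves a vessel.

3. Log pH continuously and check it occasionally with a bench meter. Record acid and base additions and sample withdrawals so that you can account for changes in volume.

4. Take samples for dry biomass and both lipopeptides about every 12 hours across your four days. Extend a run if product is still accumulating. Surfactin can build up after 48 hours and mycosubtilin can pass through a maximum, so the last sample is not necessarily the best one.

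5. Use a fresh seed culture for each of the three runs, and rotate the setpoints among the vessels. This keeps a peculiarity of one vessel from being credited to its pH.

6. Plot the mean titer and its variation over time for each setting. Calculate specific productivity for each interval as the mass of product formed divided by mean dry biomass and elapsed hours. Work out the ratio of mycosubtilin to surfactin as well if composition matters to you.

7. Select the combination of setpoint and harvest time that best meets your goal, provided that its advantage exceeds the variation between runs.

If the logs show that the setpoints held, you can attribute reproducible differences to the pH setting and take the best condition forward for this strain and medium.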